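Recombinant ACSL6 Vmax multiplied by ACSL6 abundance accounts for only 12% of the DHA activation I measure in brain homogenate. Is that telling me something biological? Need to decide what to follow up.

Probably not yet. That calculation assumes the recombinant enzyme is as active per molecule as the native one, and an eightfold error there is quite plausible. Other enzymes will account for some of the gap, but I wouldn't conclude that they supply 88%.

These are the explanations I'd consider, likeliest first:

1. The recombinant Vmax underestimates native turnover. Check whether your value, even if published, came from C-terminally tagged ACSL6. A tag there can slow the enzyme enough to explain your whole gap, probably by hindering closure of the catalytic site. The penalty doesn't always appear, so remeasure with a native C-terminus instead of applying a correction. Purified ACSLs can also lose activity through detergent exposure, loss of lipid or partial misfolding. Compare activity per ACSL6 molecule with membranes from cells transfected with untagged ACSL6, subtracting the empty-vector background. Check the splice variant too, because the alternative gate domains differ in DHA preference.
2. The measurements aren't comparable. Free DHA depends strongly on albumin, detergent and membrane content, so run both preparations together with fresh DHA, at saturation and in the linear range. Spike recombinant enzyme into homogenate to see whether the rates add.
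3. The abundance is off. Quantify against a standard curve in the same matrix, using whole homogenate so that you don't lose membrane protein in a clearing spin. Targeted mass spectrometry with labeled peptides is a good cross-check.
4. Other synthetases contribute. ACSL4, ACSL3 and ACSL1 are the obvious candidates, and saturating DHA can recruit enzymes that matter less at physiological concentrations.

If your enzyme was C-terminally tagged, remeasure Vmax first. Otherwise, the follow-up I'd choose is to remove ACSL6 and measure what remains, which bypasses both the Vmax and abundance estimates. Knockout brain against littermate controls is cleanest if you can get tissue. Failing that, immunodeplete a mildly solubilized extract, with an IgG control and a blot to confirm depletion, after checking that activity survives solubilization.

If activity falls by much more than 12%, your calculation underestimated ACSL6. I'd only pursue activation by a partner or modification if native enzyme also outperforms the untagged enzyme in transfected membranes. If it falls by roughly 12%, the gap is biological, and I'd test ACSL4 first, using rosiglitazone as a quick probe and depletion to confirm. While you source tissue or antibody, do the spike experiment, which takes an afternoon.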